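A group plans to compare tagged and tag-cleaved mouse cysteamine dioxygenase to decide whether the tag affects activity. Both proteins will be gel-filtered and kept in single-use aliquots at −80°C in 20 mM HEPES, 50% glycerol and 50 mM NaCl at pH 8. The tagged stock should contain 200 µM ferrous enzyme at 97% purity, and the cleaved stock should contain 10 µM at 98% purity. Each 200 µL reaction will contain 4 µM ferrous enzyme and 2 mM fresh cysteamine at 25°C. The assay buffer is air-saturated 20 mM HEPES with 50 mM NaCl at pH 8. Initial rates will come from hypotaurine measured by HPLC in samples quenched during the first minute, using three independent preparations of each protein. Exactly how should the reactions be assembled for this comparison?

What does each stock bring into the reaction? For 4 µM enzyme in 200 µL, I need 4 × 200/200 = 4 µL of tagged stock or 4 × 200/10 = 80 µL of cleaved stock. Final glycerol would be 50% × 4/200 = 1% versus 50% × 80/200 = 20%.

Could that masquerade as a tag effect? Yes, because 20% glycerol changes viscosity and oxygen solubility and may affect the enzyme itself. HEPES, salt and pH already match, and the purity difference is negligible when dosing by ferrous enzyme.

Should I remove the glycerol? Exchanging or concentrating the dilute protein risks losing protein or iron, whereas adding storage buffer to the tagged protein removes the difference without that handling.

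Will the substrates last? Air-saturated buffer holds about 250 µM oxygen, well below the 2 mM cysteamine, and each hypotaurine consumes one oxygen molecule. Assuming a turnover of 0.1 per second, a minute uses 4 × 0.1 × 60 = 24 µM, but at 1 per second it would demand 4 × 1 × 60 = 240 µM. I therefore cannot assume that the whole minute is linear.

How would I assemble the reactions, then? For the tagged protein, I would combine 110 µL of assay buffer, 76 µL of storage buffer (20 mM HEPES, 50% glycerol, 50 mM NaCl, pH 8) and 4 µL of stock. For the cleaved protein, I would combine 110 µL of assay buffer and 80 µL of stock. After mixing and equilibrating both identically in air at 25°C, I would start each with 10 µL of fresh 40 mM cysteamine in assay buffer, giving 40 × 10/200 = 2 mM. I would do this for all three preparations of each protein, quenching at several early times and fitting only the linear portion.

What do I expect? Both reactions will contain 4 µM enzyme and 20% glycerol, so I am confident that they will test the tag fairly, although the absolute rates may differ from those in glycerol-free buffer.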